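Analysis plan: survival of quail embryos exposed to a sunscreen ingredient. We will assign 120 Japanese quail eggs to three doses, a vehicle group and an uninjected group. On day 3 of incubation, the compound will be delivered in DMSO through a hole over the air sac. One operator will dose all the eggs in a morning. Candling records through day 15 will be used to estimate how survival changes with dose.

The comparison requires every injected egg to spend only seconds upright after dosing. The operator will inject one egg, seal it and lay it on its side before touching another. Incubation will continue horizontally.

Dosing a standing tray would leave early embryos, which float uppermost, beneath concentrated DMSO. In chickens, even a few minutes upright reportedly raises mortality, so unequal waits could imitate a dose effect. This rests on bench experience, and both the mechanism and its relevance to quail are unconfirmed. A pilot will therefore compare vehicle and uninjected eggs. Excess vehicle deaths will prompt checks of time upright and membrane damage, then a smaller volume.

Viable eggs will be randomised, treatments interleaved and incubator positions assigned at random. Handling order and any delay will be logged once each egg is lying down.

We will fit a logistic regression of death on dose, with vehicle eggs as dose zero, and repeat it without delayed eggs. Any conclusion of no effect will require tissue measurements confirming uptake at each dose.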